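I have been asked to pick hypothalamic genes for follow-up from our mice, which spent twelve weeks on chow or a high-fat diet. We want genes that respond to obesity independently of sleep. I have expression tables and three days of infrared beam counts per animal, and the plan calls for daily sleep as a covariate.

That covariate needs a measurement I don't have. Scoring beam silence as sleep can erase the extra sleep that EEG shows in obese mice, whether the cutoff is 20, 30, 40 or 50 seconds. My model could then adjust for almost nothing and label sleep-related genes as independent of sleep. Raw counts cannot substitute, since diet can shift sleep without a matching shift in movement.

I'll label the counts locomotor activity and state that the shortlist is unadjusted for sleep. For the original question, I'll request EEG/EMG from mice whose tissue we then collect.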